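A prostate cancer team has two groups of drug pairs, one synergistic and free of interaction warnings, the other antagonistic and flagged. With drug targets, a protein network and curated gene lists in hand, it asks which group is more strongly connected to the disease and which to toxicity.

Shortest-path separation is customary, but it tends to put synergistic, unflagged pairs nearer both lists, so proximity cannot stand for risk. Pooling many or central targets could shorten paths everywhere, though this explanation is untested. It follows that you should measure preferential reach. Iterate p ← 0.5Wp + 0.5p₀ until stable, using normalized adjacency W and equal target weights p₀. Rank non-targets, cut at the elbow, and compare positive-tailed preranked enrichment between groups. Expect disease enrichment to favor synergistic pairs, and liver or general toxicity enrichment to mark flagged ones. Cardiotoxicity and neurotoxicity may stay reversed.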